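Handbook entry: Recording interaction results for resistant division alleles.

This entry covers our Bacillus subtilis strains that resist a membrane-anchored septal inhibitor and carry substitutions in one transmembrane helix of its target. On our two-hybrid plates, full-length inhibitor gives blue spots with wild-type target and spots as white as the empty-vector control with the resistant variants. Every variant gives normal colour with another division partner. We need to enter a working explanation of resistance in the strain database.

1. Compare each variant with both controls. Full-length assays can conceal a recruitment defect when a resistant target gives unchanged colour, and that result calls for imaging and a retest with the inhibitor's localizing segment. These variants fall to background, so the defect is already visible. Read the plates as usual, without building truncations.

2. Repeat with independent transformants, keeping controls on the same plate. Colour varies with incubation time and medium, so only matched spots are comparable.

3. Record the positive result with the other division partner. It argues that each variant is produced and inserted in the membrane, making a missing fusion an unlikely reason for white spots.

4. Enter "reduced interaction with inhibitor" as the working explanation. A selective loss of signal in a resistant variant supports this directly.

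5. Attach the photographs and label the result qualitative. White spots mean that interaction is below detection, and they supply no affinity. Any later claim about position within Bacillus cells needs microscopy.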